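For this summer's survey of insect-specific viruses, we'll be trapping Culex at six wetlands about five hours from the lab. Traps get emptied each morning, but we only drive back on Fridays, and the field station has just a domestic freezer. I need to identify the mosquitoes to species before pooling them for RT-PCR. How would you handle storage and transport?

I'd identify and pool them each morning at the station, so they never need thawing for sorting. A few days at −20 °C is generally fine for RT-PCR.

- Kill catches by freezing for 20 to 30 minutes, then identify them over an ice pack under a dissecting microscope.
- Pool up to 25 by species, sex, site and date, separating blood-fed females. Save legs for PCR identification of lookalikes such as Culex pipiens and torrentium.
- Store tubes between frozen packs to buffer defrost cycles.
- Drive back on dry ice, with ventilation, or in a portable freezer, then transfer to −80 °C.

If daily identification isn't feasible, freeze them intact and sort on a chill table at the lab. With unreliable power, crush identified pools in DNA/RNA Shield, though this rules out virus isolation.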